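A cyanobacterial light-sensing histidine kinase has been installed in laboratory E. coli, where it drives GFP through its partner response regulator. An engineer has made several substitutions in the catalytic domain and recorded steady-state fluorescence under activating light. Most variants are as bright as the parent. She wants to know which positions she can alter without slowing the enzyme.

Ordinarily, equal fluorescence is read as equal activity, but that ignores saturation. In a simple model, phosphorylated regulator scales with kinase activity a, and promoter occupancy gives F = Fmax × a/(K + a), where K is the activity giving half-maximal output. When a greatly exceeds K, F ≈ Fmax. Activity cancels, so replication cannot recover it.

Early labeling of purified kinase with [γ-32P]ATP instead follows L ∝ a × t, where L is background-subtracted label per protein. Therefore, measure L over the linear period and calculate a(variant)/a(parent) = slope(variant)/slope(parent) before declaring any substitution harmless.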